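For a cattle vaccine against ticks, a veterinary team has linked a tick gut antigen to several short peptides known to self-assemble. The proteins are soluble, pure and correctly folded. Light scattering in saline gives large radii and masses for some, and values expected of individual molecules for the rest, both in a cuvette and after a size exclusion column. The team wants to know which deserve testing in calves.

Scattering signals come from whatever species persist in the sample: DLS converts their diffusion into radius, while SEC-MALS estimates mass after further dilution on a column. Weak assemblies fall apart as concentration drops, so both readings can miss them together. Neither measures interactions with tissue or immune cells. Hence an apparent monomer may still be substantially more immunogenic, though evidence is sparse and the mechanism unsettled. Set no minimum size, test both classes against dose- and adjuvant-matched unfused antigen, and rank by antibody response. Prolonged lymph node retention, if measurable, offers only a supporting clue.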